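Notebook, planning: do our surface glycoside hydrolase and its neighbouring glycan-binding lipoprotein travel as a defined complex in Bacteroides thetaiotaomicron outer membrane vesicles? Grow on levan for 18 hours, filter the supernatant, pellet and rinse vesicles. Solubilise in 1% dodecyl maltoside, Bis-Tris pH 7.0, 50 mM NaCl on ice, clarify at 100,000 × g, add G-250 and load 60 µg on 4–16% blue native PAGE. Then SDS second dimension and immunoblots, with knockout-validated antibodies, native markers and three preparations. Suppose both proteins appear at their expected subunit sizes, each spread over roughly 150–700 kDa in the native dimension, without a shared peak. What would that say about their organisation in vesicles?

A defined complex should concentrate both proteins at one native position, so two broad spreads tempt me to conclude that they associate loosely or in variable assemblies. First I need to consider what actually enters the gel. Expected subunit sizes argue against substantial proteolysis, and knockout-validated antibodies settle identity. Clarification removes intact vesicles and large aggregates, but leaves small mixed micelles in the sample.

These vesicles are rich in lipooligosaccharide and other lipids, including sphingolipids, and rinsing cannot remove their own membrane. Loading 60 µg of protein brings all that along. At 1% dodecyl maltoside, there may be too little detergent relative to lipid to give uniform particles. A lipid-anchored protein would then migrate with a variable amount of lipid, detergent and dye, which could produce the whole 150–700 kDa spread whether or not it had a partner. Soluble markers cannot correct for that, and three preparations would reproduce the same artefact. SDS strips those passengers away, so the second dimension would still look clean.

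Residual levan could also stay bound to either protein and broaden or bridge them. After 18 hours of consumption and a rinse, though, I expect it to matter less than the membrane itself. The salt is modest and unlikely to explain such smearing alone. Conversely, detergent and G-250 could separate a real but weak pair, so the missing peak cannot exclude association in the intact vesicle.

I would read this result as leaving their organisation unresolved, with no good evidence either for heterogeneous assemblies or against a defined complex. I am confident of that limit, although lipid carryover is only my leading suspect. Before committing three preparations, I will run one at lower loads across increasing detergent-to-protein ratios, probing an unrelated vesicle lipoprotein alongside the pair. If that also smears, the separation is probably at fault, and I will interpret comigration only under conditions where it resolves sharply.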